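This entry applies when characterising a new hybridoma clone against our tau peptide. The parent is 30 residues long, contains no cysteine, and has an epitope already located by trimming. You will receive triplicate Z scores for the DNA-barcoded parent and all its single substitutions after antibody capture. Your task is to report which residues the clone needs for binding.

The usual approach treats every reduced score as a lost contact. This fails because substitutions outside the epitope also alter enrichment.

1. Expect cysteine to lower the signal wherever it appears. Do not count on an avidity gain from dimers, since the tendency in this assay is downward.
2. Divide each flanking cysteine variant's Z by wild-type Z and take the median. This checks the penalty for your clone, which matters because few antibodies have been examined and the mechanism is unproven.
3. Plot the other flanking variants by introduced amino acid against the wild-type range. Expect sizeable rises and falls without a consistent trend. Their spread shows what context alone can do.
4. Require most substitutions to abolish binding before reporting a residue, so that cysteine alone cannot decide the call. For a strong parent, use mean Z below 5 for at least 12 of 19.
5. Compare your calls with the trimmed boundaries, because critical residues should fall inside them.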